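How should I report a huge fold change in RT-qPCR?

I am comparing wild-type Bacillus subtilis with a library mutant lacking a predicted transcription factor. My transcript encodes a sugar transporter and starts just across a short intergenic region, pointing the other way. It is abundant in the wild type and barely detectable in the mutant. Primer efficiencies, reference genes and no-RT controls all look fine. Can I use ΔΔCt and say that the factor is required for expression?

Most people would calculate ΔΔCt and credit the drop to the missing protein, but that assumes the mutant still has a working transporter gene. A library deletion drawn from older gene boundaries can take a neighbor's promoter or first codons with it. The transcript can then vanish without any regulation being involved, while all your qPCR controls pass.

Begin with the primers used to construct the mutant. Place them on the parent genome to find the inner edges of the homology arms, since all the DNA between those edges was replaced. Without primer records, sequence across both ends of the cassette. Then check both strands of the current annotation for coding sequences, promoters, ribosome binding sites and regulator binding sites within that span. This check decides whether your data can answer the question.

If the transporter gene or its control region was hit, report a combined disruption and say that it cannot measure regulation. Looping out the marker will not fix it. You need a new deletion inside the factor's coding sequence, with the intergenic region preserved and both junctions sequenced. If you don't know where the control elements end, start one deletion just past the start codon and a second deeper in. Matching results support regulation. A mismatch points to a local DNA effect or a partly functional factor.

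Next, repeat the qPCR on the clean mutants and parent. Include a transporter knockout lacking your amplicon to define background, and an unrelated knockout with the same cassette to reveal marker effects. Add knockouts of co-regulated genes if they might influence induction. Now you can report relative expression as 2^(−ΔΔCt), or as a bound if the signal is at background.

Finally, express the factor alone from a plasmid. It should rescue a clean deletion, but cannot replace a missing promoter.

I can't tell you how common these overlaps are, but mapping will settle it for your strain.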